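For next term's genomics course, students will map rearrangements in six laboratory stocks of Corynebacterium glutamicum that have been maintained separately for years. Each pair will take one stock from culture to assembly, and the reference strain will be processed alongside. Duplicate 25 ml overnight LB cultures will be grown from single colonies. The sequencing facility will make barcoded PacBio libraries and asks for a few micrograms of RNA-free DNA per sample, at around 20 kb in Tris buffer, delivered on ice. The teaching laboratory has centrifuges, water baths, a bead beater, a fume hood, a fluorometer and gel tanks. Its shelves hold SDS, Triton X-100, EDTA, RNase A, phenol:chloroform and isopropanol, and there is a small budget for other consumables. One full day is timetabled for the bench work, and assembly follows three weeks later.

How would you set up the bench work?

Getting the cells open is the step most likely to spoil the day. Corynebacterium has a mycolic acid layer over a tough wall, so SDS and Triton alone will probably release little DNA. The bead beater would break the cells, but it also shears what comes out, and beginners are unlikely to hit the narrow window that leaves 20 kb fragments. Those long molecules are what will span the insertion sequences and rRNA operons at likely breakpoints. Lysozyme is a cheap alternative, with Triton and EDTA helping it reach the wall. SDS would denature it, so the order matters.

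The other reagents worry me less. Phenol and EDTA can inhibit library enzymes, but a chloroform extraction, ethanol washes and resuspension in plain Tris take care of them. Isopropanol also precipitates RNA, which a DNA-specific fluorometer dye will overlook, but RNase followed by spooling should leave little behind. Even modest lysis of 25 ml should supply a few micrograms. Single colonies sample only part of each stock, though duplicates give some indication of whether it is mixed.

I would buy lysozyme, along with proteinase K and the routine solvents and salts, and leave the bead beater unused. Have students start with overnight cultures ready, resuspend the pellets in Tris, EDTA and 1.2% Triton with 20 mg/ml lysozyme and RNase A, and incubate for two hours at 37°C. Follow with 1% SDS and proteinase K for an hour at 55°C, then extract by gentle inversion in the hood. Add sodium acetate and isopropanol, spool, wash twice in 70% ethanol and dissolve in 10 mM Tris using wide-bore tips. Since I am unsure how readily your cells will lyse, rehearse this once on the reference before term and lengthen the digestion if needed. Let the class samples dissolve overnight in the fridge, with staff checking yield, size and RNA before delivery.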